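A neuroscientist would naturally assume that a "thalamic" genetic driver sensitises only the thalamus to a cell-killing treatment. Yet Slc6a4-Cre also faintly marks deep cortical neurons in newborn mice, and treatment at birth depletes them, probably directly. Their label later vanishes, for unknown reasons.

**Key idea:** a marker that looks exclusive in one setting may have other bearers elsewhere.

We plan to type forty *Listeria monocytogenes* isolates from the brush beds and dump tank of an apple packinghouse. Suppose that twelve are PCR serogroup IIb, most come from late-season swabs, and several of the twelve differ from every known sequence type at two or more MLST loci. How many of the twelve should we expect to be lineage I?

Answering "twelve" would carry a marker rule into unfamiliar genotypes, where unsurveyed relatives may satisfy it too.

| Part | Brain | Packinghouse |
|---|---|---|
| Marker | Driver activity | ORF2819, giving IIb |
| Intended group | Thalamus | Lineage I |
| Unchecked setting | Birth | Novel sequence types |
| Extra group | Deep cortex | Lineage III |

Twelve is thus a ceiling, and reporting it could inflate lineage I at lineage III's expense. Unlike the cortical label, the gene doesn't fade, so testing at another time won't help.

**What to know:** lineage III can carry ORF2819 and can be common in fruit packinghouses. IIb still usually means lineage I, and no general error rate is known. To get the number, concatenate and align the novel types' seven MLST sequences, and build a neighbor-joining tree with references from all four lineages. Accept clear clustering, and sequence the genome if support is weak or loci disagree.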